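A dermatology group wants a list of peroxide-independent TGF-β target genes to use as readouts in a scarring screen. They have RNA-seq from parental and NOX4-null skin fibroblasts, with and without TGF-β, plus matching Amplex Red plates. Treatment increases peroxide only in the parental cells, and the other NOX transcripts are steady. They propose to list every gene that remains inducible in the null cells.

Establish that absolute peroxide output is suppressed before labelling any gene independent. The reason follows from what each measurement contains.

Let B be basal output and S the increment after stimulation. Fold change is (B + S) / B, which equals one whenever S is zero, however large B becomes. Deleting NOX4 can remove S while B grows, leaving peroxide available to support transcription. The proposed list would then include dependent genes.

Output also reflects both an enzyme's abundance and its activity. NOX1 can thus sustain a larger B with flat expression while its partner p22phox increases, though p22phox is not a proven cause.

So compute B and B + S for each genotype as H₂O₂ / (mg protein × hours). Inspect CYBA, which encodes p22phox, and the other partners in the RNA-seq, and confirm by blotting. If null-cell output is high, transiently knock down NOX1 or another expressed candidate, verify that peroxide falls, and repeat the expression measurements. Only genes still induced remain candidates for the list. Published experience is mixed, so check this in these fibroblasts.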